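A biochemist naturally assumes that more bait catches more prey. Yet loading extra transcription factor onto immobilised DNA can capture fewer of its partner proteins from an extract, possibly because some factor comes loose and holds them in solution. An excellent recruiter can thus be ranked as a poor one.

Similarly, someone studying DNA repair in frog egg extract might stack several targets for a strand-cutting Cas9 enzyme. Breakage increases, but completed repair can vanish, probably because the enzyme stays in the way. Repair then seems impossible.

In each case, overdriving an early step suppresses the final outcome, and the system gets the blame.

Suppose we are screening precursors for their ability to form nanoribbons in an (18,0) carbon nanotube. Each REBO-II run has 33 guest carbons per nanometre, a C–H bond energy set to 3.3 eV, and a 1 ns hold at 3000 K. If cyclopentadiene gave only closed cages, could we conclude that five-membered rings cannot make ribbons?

We too are forcing an early step, hydrogen loss, with bonds more than 1 eV below the standard 4.53. That is our surplus bait, or our stack of targets, and the absent ribbon is our absent repair. Only the pattern carries over, because this system has its own established cause. Hydrogen terminates the edges, and carbon deprived of it tends to close up. Cages would therefore be no reason to reject the precursor.

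Five-membered rings do make ribbons in this model, within a slim range of roughly 3.7–4.0 eV. So return to standard parameters and change just the attractive C–H exponent, from 1.4344 to 1.54 Å⁻¹, for a 3.8 eV bond. Give every precursor its own scan over 1.50–1.57, spaced by 0.01, since some windows are only 0.01–0.02 wide. Judge each where it best combines numerous hexagons, a planar shape and about 0.3 bound hydrogens per carbon.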